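Can a rate be recovered from a census? In young mouse cortex, closely paired sister astrocytes seem to offer a tally of recent divisions. However, pairs are still plentiful when division has all but ended, probably because they separate ever more slowly. The tally greatly exaggerates late proliferation.

The opposite error arises with CD16a, a receptor that immune cells clip from their surfaces. A drug that prevents clipping preserves it in blood, yet levels within tumours can fall, probably through altered production and uptake into the cell. Each census depends on a flow that nobody was counting.

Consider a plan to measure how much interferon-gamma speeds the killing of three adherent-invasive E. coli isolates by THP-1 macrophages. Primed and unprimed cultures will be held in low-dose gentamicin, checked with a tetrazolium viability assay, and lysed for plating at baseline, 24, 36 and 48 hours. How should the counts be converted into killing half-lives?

The intracellular bacteria are the census, and the uncounted flow is live exit into antibiotic. Bacteria that linger, like the astrocyte pairs, swell the count, while those that leave deplete it and appear to have been digested. Frequent exit thus shortens the apparent half-life, even with normal bulk viability. Should priming alter exit, its effect on killing will be misjudged too.

The analysis therefore needs another measurement. Two hours before each later harvest, wash twice and supply antibiotic-free medium. Plate the whole supernatant, S, and the same well's lysate, L. Report the fitted decline as net intracellular loss, with S/(S+L) beside it for every window, and do not call it killing where release is high. Validate the window for each isolate by microscopy in the assay medium or timed plating of macrophage-free supernatant, since optical density may not register early divisions. If multiplication starts within it, shorten it.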